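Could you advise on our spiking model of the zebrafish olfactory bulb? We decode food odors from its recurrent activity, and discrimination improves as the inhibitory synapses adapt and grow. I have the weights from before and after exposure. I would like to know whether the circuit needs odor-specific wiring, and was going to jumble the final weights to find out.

Jumbling can strip inhibition from the cells that need most, so decoding could fail even if odor-specific wiring is unnecessary.

Build a never-exposed bulb from your original random distribution. Strengthen its inhibition uniformly until its ratio of mean inhibitory to excitatory charge per spike equals the exposed model's. Run the same odors without plasticity, check that rates, irregularity and synchrony are comparable, and test a newly fitted decoder on held-out trials across seeds.

This bulb may recover nearly all the improvement. Only a remaining advantage for the exposed model supports learned wiring. Check similar odors too, since easy ones can hide it.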